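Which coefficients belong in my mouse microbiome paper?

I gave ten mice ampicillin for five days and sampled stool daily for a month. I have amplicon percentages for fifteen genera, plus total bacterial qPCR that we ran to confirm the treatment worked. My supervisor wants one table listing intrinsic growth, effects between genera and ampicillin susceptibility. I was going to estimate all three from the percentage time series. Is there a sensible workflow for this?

Calculate v = variance(total / mean of all totals) from that qPCR before making the table. If v is around 1 or more, omit growth rates estimated from percentages. They can be entirely unrelated to what an absolute-abundance Lotka-Volterra fit would give. Effects between genera usually remain fairly similar, and susceptibilities are the most dependable. If v is far below 1, all three should match reasonably.

Using percentages treats load as constant. Since load multiplies just the interaction term, people tend to hedge their networks and trust their growth rates, which is the wrong way round. One unconfirmed explanation is that growth, being the intercept, soaks up what was left out.

Here is the rest of the workflow.

1. Convert to fractions and replace each p with (p + 0.001)/(1 + 15 × 0.001). Smaller offsets can unsettle forecasts. Multiply by the mean-scaled totals to make an abundance table.
2. Among genera found in every sample, take the one whose Δlog p/Δt varies least as your denominator.
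3. Model Δlog(pᵢ/p_ref)/Δt using the previous sample's fractions and an ampicillin indicator. Model Δlog(abundance)/Δt using its abundances and the same indicator. The intercepts are the growth terms.
4. Give growth, interactions and susceptibility their own ridge penalties, chosen by leaving out entire animals. Elastic net muddies the comparison by dropping different terms from each model.
5. Subtract the denominator's coefficients from the abundance model, then calculate three correlations between the models, one per coefficient type.
6. For the table, rebase susceptibilities by subtracting the value for whichever genus moved least under ampicillin.
7. See whether predictions for omitted animals beat assuming nothing changes. They can do so even when growth estimates disagree.

Label the entries as contrasts. Their signs match the absolute effects when the reference's effect is smaller or opposite, so small entries are doubtful. Nor can ratios capture a genus truly vanishing or arriving.

Support for the cutoff is sparse, and absent for v much beyond 1. Your three correlations will show whether it applies, although two matching models can both be wrong.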